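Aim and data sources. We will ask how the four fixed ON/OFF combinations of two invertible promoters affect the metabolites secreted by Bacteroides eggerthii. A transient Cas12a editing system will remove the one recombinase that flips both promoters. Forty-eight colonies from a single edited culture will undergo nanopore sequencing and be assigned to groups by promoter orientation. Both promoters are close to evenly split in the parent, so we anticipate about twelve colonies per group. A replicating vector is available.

Group sizes will not be predicted from the parent's frequencies. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 freezes its two target promoters and can give only one combination, despite near balance at one promoter. That result may not carry over to our species or editor, but if it does, three groups could be empty.

Before sequencing, we will edit several cultures independently and type a few mutants from each by orientation-specific PCR. A complete set will go forward. If lineages are uniform but differ from one another, we will add lineages.

If all match or a rare combination is lacking, we will try the procedure that gives all four in YCH46. We will restore the recombinase on a replicating, nonintegrating plasmid, confirm both orientations of each promoter under selection, and passage several cultures without antibiotic. About 30 sensitive clones will then be typed.

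Each clone's lineage will be recorded. Only restreaked clones that lack the plasmid and recombinase gene, and keep their orientations through passage, will enter the metabolite comparison.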